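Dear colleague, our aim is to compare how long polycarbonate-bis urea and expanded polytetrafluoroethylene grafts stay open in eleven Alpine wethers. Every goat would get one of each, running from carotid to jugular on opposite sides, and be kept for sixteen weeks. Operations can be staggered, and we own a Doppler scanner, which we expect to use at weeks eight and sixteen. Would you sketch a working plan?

Your first scan needs to be much earlier. Some goats with this pair of grafts develop narrowing in both jugulars and swelling of the brain by about four weeks, and have to be euthanized. Each such loss takes the test graft and its control together. Not every lab gets the same outcome, so stagger the operations and learn from your first few wethers.

1. Settle neurological humane endpoints with your veterinarian before operating.
2. Scan both jugulars before surgery and weekly thereafter. Record width and flow, especially near the graft-to-vein junctions, where narrowing forms with either material.
3. Have someone look every day for a swollen head, dullness, head pressing, unsteadiness, blindness or seizures. Each is an emergency.
4. Get urgent veterinary review for any of those signs or for narrowing on both sides, even if graft flow is excellent.
5. Examine the brain, jugulars and junctions after any early death. Keep that goat's grafts in your count, since omitting them can exaggerate the proportion that stayed open.

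If trouble appears, the first thing to try in the remaining goats is one graft each, with material and side randomized and the opposite jugular left intact. You lose pairing and need double the animals for the same number of grafts. If the first wethers are healthy with good drainage well beyond four weeks, continue in pairs under the same monitoring.

The scientist wrote back, "How much can we trust a single graft, and what if those goats get sick too?"

The expert replied, "Its benefit hasn't been established. Blocked drainage of the head is the likely cause, but diversion of arterial blood is also possible, so open veins don't clear an animal. If a single-graft goat shows signs, treat it as an emergency, apply your endpoints, and stop further implants until you and your veterinarian have reviewed the model."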